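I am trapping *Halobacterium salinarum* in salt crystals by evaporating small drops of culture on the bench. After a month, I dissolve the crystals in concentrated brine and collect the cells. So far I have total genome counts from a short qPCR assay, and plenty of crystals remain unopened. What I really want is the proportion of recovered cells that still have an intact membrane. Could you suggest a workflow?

I would use propidium monoazide (PMA) on spheroplasts, followed by qPCR across about 580 bp. Adding PMA straight to your brine would let a few percent of dead cells pass as intact, and a short target makes that worse.

1. Resuspend recovered cells in 0.5 ml of 2 M NaCl, 25 mM KCl and 15% sucrose. Going lower in salt risks lysis.
2. Add 5 µl of 0.5 M EDTA made in that buffer. Within 10 minutes, the S-layer should come apart and live rods should become spheres.
3. Prepare matched halves with and without 50 µM PMA. After 10 dark minutes, expose both to 470 nm light for 40 minutes on ice.
4. Lyse in water and amplify the long target.
5. Calculate ΔCt as Ct with PMA minus Ct without it. Your proportion is roughly 2^−(ΔCt − live-control ΔCt).

Require a ΔCt near zero for fresh cells and at least 10 for heated ones, which takes both EDTA and the long target. Entombed cells may tolerate this handling less well, so plate an aliquot beforehand as a cross-check.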